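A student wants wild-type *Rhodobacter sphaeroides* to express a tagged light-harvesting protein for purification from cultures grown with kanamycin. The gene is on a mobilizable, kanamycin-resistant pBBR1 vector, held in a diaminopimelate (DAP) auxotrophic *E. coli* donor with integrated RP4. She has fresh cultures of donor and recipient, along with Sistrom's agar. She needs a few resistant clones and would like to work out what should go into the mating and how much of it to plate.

A resistant colony arises when a recipient receives DNA, establishes it in a heritable form, and grows on the selective plate. If N is the number of recipients plated, t is the fraction receiving the DNA, and e is the fraction of those that establish it, then expected colonies = N × t × e.

For mini-Tn7 delivered on suicide plasmids, both factors can be small. The transposon and transposase must reach the same cell, and insertion must occur before they are lost. In wild-type *R. sphaeroides*, the product can be too small to give any colonies, even with RP4 in both donors. That is when one adds a conjugal helper strain, whose benefit is unexplained, and pre-expresses tnsABCD from a curable plasmid, which probably raises e.

Here the gene sits on pBBR1, which replicates in *Rhodobacter*. Only one plasmid has to arrive, and it establishes itself without transposition. There is no brief window of transposase expression to catch, and the donor supplies the transfer functions. An ordinary two-strain mating therefore follows.

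1. Grow the donor with DAP and kanamycin, and the recipient without antibiotic.
2. Wash both to remove the antibiotic, mix roughly equal amounts, and pellet gently.
3. Spot on antibiotic-free agar containing DAP and incubate at 30°C for several hours or overnight.
4. Resuspend in 1 mL and spread tenfold dilutions on Sistrom's agar with kanamycin and no DAP, which excludes the donor. Plate each parent alone as a control.
5. Count viable recipients on plates lacking both kanamycin and DAP. Resistant CFU divided by total recipient CFU, each corrected for dilution, estimates t × e.
6. For later matings, divide the desired colony number by this frequency to find how many recipients to plate.
7. Restreak a few colonies, confirm the plasmid by PCR, and check for the tagged protein.

She should keep kanamycin in the production cultures, since the plasmid can be lost without selection.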